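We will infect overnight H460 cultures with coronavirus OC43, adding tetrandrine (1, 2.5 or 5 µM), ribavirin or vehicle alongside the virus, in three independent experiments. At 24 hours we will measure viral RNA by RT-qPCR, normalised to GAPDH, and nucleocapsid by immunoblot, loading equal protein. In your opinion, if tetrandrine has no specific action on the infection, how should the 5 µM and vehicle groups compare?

Normalising to GAPDH and loading equal protein both assume that the cells you harvest are healthy enough to support replication, so I would first ask whether tetrandrine breaks that assumption. It can arrest or kill cancer lines such as H460, but substantial killing generally takes around 10 µM or more, often over longer exposures. At 5 µM for 24 hours, mild growth slowing is more likely. Your normalisation largely cancels differences in cell number, so a severalfold false reduction would require marked metabolic injury in the remaining cells, which is unlikely here.

Tetrandrine is also a lipophilic base that accumulates in endolysosomes and could hinder viral entry. That would be real interference with infection through the host cell, so it bears on the mechanism of any effect you find.

If tetrandrine has no such action on the infection, I would expect the 5 µM and vehicle groups to show about the same normalised viral RNA and nucleocapsid, even if total yields are slightly lower with the drug. A large, dose-dependent fall in both would support antiviral activity. Steady GAPDH Ct values per well and a viability reading on matched uninfected cells would document that the cells tolerated the dose.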